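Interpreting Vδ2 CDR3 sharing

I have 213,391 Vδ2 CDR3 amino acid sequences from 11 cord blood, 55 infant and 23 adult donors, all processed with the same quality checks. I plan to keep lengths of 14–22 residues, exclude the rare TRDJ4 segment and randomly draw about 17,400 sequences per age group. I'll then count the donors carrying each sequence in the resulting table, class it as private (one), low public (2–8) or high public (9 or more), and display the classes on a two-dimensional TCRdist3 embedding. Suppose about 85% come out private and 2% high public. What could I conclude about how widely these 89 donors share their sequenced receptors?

Random sampling should preserve J-segment usage and length distributions within each age group, and dropping rare TRDJ4 sequences should matter little. It is tempting to assume that the public and private proportions survive too. However, a sequence's J segment is its own property, whereas its donor count depends on which other rows you keep.

You would retain about 52,200 sequences, roughly a quarter of the original set. As a rough illustration, suppose each carrier contributes one row with a one-in-four chance of retention. A sequence shared by two donors, if it appears at all, then looks private six times out of seven. One carried by twelve donors typically appears in three, dropping from high to low public. Abundant clones are better protected if they occupy repeated rows, but donor counts can only fall. Private sequences are also lost, so the overall percentages cannot be corrected with a simple factor.

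Nor does the error cancel between ages. Equal group totals give about 1,580 sequences per cord donor, 760 per adult and 320 per infant. A receptor is therefore much easier to detect in a given cord donor, while the infant group offers five times as many potential carriers. Identical quality checks remove neither difference.

You could conclude only that 85% were seen in one donor, and 2% in nine or more, within that particular draw. Those figures would not describe sharing across your full dataset: many "private" sequences will have other carriers in the discarded rows, and many high public ones will be demoted. Count donors in the complete filtered table first, report those proportions, and carry the labels into the subsample used for the embedding. For age comparisons, match both donor numbers and depth per donor. Even in the full table, private means seen in one donor at this sequencing depth.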